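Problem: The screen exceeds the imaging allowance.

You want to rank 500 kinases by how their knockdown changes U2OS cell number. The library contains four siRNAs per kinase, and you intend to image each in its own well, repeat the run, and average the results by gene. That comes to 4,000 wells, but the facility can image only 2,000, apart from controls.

Fix: Combine each kinase's four siRNAs in one well at 5 nM each, or 20 nM total. Such pools can rank genes as reproducibly as averaged singles. Run two independent replicates, using 1,000 wells, and rank by mean plate-normalized score. Give the remaining wells to different sequences, leading candidates first, since further repeats cannot remove sequence-specific off-target effects.

Some labs find singles better, so try both formats on a subset with equal replication. Keep pools unless singles correlate clearly better with averaged siRNAs from another vendor.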